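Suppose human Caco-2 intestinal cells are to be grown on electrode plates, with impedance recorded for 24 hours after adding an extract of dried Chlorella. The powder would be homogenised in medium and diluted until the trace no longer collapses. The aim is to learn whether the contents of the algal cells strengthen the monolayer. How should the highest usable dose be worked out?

Start with what reaches the well. Homogenised powder supplies both the contents of the algal cells and anything that could have been rinsed away beforehand. Dilution lowers both together, so it cannot reveal which sets the limit.

In pig IPEC-J2 cells observed for up to eight hours, rinsing Chlorella before breakage lifts the visibly tolerated dose about tenfold to a thousandfold. That is not established for Caco-2 cells over a day, but if it carries over, your traces would collapse at doses too low to reveal a benefit. You therefore need two preparations differing only in the rinse.

Halve a 10% w/v suspension in isotonic medium. Wash one half twice with medium using gentle spins, keep the liquid and restore the pellet to its initial volume. Bead-homogenise both halves at 4°C, verify rupture microscopically, clear at 200 × g for 10 minutes and freeze supernatant aliquots at −70°C.

Record both extracts, the wash liquid and plain medium on one plate for 24 hours. Cover 1% to 0.0001% starting powder in tenfold steps, then narrow the spacing. Inspect for rounding and detachment too, because impedance can change without injury.

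Call the highest tolerated doses U for unwashed and W for washed material. Then:

Apparent gain = W / U.

A weaker extract would also raise W. To allow for this, measure protein in each stock, subtract the medium blank and call the results Pu and Pw. Delivered protein is proportional to dose times stock content, so:

Gain at matched content = (W × Pw) / (U × Pu).

If the apparent gain is about one, omit washing. If only the corrected gain is about one, attribute the improvement to lost material. Damaging wash liquid shows separately that something harmful came out.

If the corrected gain is clearly above one and you need higher doses, confirm that the washed extract has the barrier activity you want. Report both limits and run at W/2, verifying that the monolayers stay healthy.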